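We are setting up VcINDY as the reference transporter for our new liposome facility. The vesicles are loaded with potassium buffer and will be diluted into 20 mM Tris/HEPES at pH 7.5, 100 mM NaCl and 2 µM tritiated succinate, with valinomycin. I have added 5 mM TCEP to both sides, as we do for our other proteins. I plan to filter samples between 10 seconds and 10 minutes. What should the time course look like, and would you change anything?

As written, expect a nearly flat trace close to background, even with fully active VcINDY. TCEP is a tricarboxylate that can inhibit this protein despite appearing too large for its site, and you have 2,500 times more of it than succinate.

1. Remake both buffers without reductant. If you need one, 5 mM β-mercaptoethanol or up to 0.5 mM TCEP should be tolerated. Reload the vesicles with the new internal buffer.
2. Check the protein stock for other compounds with multiple acidic groups, and assume that any reaching millimolar levels inhibit until you show otherwise.
3. Compare early slopes at 0, 0.5 and 5 mM TCEP and at 5 mM β-mercaptoethanol, each with protein-free liposomes. Neutralise the TCEP, measure the final pH, and balance sodium and potassium.
4. Adopt a condition that matches the reductant-free slope. You should then see an early linear rise that gradually levels off.

The mechanism is not settled, and acid from TCEP hydrochloride may contribute. To test for competition, see whether raising succinate relieves the inhibition at constant pH.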